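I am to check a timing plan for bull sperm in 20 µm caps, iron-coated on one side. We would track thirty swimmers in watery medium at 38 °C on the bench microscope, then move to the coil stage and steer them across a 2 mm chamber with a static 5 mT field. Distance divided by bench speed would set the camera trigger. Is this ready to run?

I would be timing a motor under one mechanical constraint and using it under another. Living motors respond to how they are held, so whatever fixes their heading may change their stroke too. Here the field holds the cap, and the cap holds the head. In this system that increases speed, so my camera would probably fire late.

A static 5 mT field makes these swimmers about 1.6 times faster at the same beat frequency, probably because restraining the head's side-to-side rotation alters the waveform. I'll pencil in that factor, then record with and without the field, at about 500 frames per second for three seconds, smoothing positions over 0.1 seconds. Since guided paths can be helical, I'll set the final trigger from progress towards the far wall with the field on.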